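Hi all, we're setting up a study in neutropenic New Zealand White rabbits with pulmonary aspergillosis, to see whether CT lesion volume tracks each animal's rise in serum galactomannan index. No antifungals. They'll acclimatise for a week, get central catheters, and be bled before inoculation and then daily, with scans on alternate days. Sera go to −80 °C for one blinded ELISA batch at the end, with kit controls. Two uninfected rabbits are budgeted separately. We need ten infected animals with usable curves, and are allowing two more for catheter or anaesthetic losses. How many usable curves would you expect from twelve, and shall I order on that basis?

A usable curve needs a surviving rabbit, a working catheter and a galactomannan index that starts low enough to rise interpretably. The two spares address the first two requirements. The third depends partly on the acclimatisation week, when the animals will eat plant-based pellets and probably hay, and may chew bedding. These can contain fungal galactomannan or cross-reacting material, which rabbits encounter again through caecotrophy. Some healthy animals could therefore be antigen-positive before inoculation, and gut injury from the cytotoxic regimen could increase absorption.

The pre-inoculation bleed would record this, but with one final ELISA batch you would learn of it only after every animal had been used. Subtracting the baseline would not reliably rescue a curve, since dietary background can fluctuate and fall as a sick rabbit stops eating. Kit controls say nothing about that background, and two uninfected rabbits cannot establish which of the other twelve have it. Because all share a supplier and diet, several could be affected together.

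The remaining steps worry me less. Galactomannan keeps well at −80 °C, and high late readings can be repeated on diluted serum. No antifungal will suppress the signal. Some supportive antibiotics and gluconate-containing fluids can contribute antigen, although controls receiving the same care should expose that. Repeated anaesthesia adds mortality, which you have allowed for, and untreated disease may shorten the curves to a few scans.

Ten usable curves is thus plausible only if nearly every baseline is low, and nothing here establishes that. If a quarter were unsuitable, purely as an illustration, two procedural losses would leave seven or eight. I would not fix the order at twelve yet. First run the ELISA on sera from the supplier's candidate rabbits, kept on your intended feed and bedding. If they are uniformly low, order twelve. If some are high, select twelve with low readings, or change the feed and bedding and retest if too few qualify. Then confirm low readings after acclimatisation, replacing any positive animal before placing catheters.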